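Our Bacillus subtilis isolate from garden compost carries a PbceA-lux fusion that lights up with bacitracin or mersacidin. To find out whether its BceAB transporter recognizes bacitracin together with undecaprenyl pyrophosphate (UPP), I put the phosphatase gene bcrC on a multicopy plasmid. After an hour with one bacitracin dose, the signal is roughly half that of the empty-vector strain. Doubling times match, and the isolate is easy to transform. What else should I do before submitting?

Find out whether changing UPP moves the half-maximal dose, or EC50, for bacitracin while leaving that for mersacidin alone. Excess BcrC can halve reporter output nonspecifically despite normal doubling times, so your present result is inconclusive. At low occupancy, complex concentration is about [bacitracin][UPP]/Kd, where Kd is the dissociation constant. More UPP should mean that less drug gives the same response.

1. Delete bcrC so that UPP accumulates. This may be much more informative than depletion. If you have a pathway model, check that neighboring intermediates should be spared. Keep the parent and both plasmid strains in the comparison.

2. Run complete subinhibitory dilution series, reaching the plateau if you can. Read luminescence per OD at the early steady state, around 30 minutes. Include untreated wells to see whether extra UPP signals by itself.

3. Compare raw plateaus, then set each strain's minimum to 0 and maximum to 100. Fit y = 100/(1 + (EC50/dose)^h), where h is the slope. Test a shared EC50 against separate values with an extra sum-of-squares F test.

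4. Repeat with mersacidin, which binds lipid II, and with nisin on a PsdAB reporter. These comparisons decide the interpretation. Neither growth data nor inactive BcrC can replace them, because catalysis itself may disturb the whole pathway.

5. Complement the deletion. Since BceAB regulates its own production, also confirm the effect with bceAB driven by an independent promoter.

You can claim UPP dependence if the bacitracin curve shifts without changing shape and the controls stay put. If the plasmid lowers all the plateaus and the normalized curves overlap, its effect is general and says nothing for or against UPP. Severe depletion could also lower a plateau, which is another reason to run the controls.

Results differ among laboratories, so check the pattern in independent transformants of your isolate. State in the paper that you have neither measured UPP nor shown direct binding.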